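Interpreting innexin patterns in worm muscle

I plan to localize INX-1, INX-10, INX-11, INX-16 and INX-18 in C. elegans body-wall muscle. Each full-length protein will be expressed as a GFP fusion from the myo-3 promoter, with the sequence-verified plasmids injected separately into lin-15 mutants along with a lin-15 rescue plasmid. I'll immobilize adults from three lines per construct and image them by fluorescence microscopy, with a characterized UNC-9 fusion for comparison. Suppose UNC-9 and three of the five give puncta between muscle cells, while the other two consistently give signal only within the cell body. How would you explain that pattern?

My first thought is that three innexins form junctions and two work inside the cell, but I would be watching tagged, overexpressed proteins. Innexins must fold, oligomerize and leave the ER, and GFP can obstruct those steps in one family member while sparing another. Correct sequences and UNC-9 puncta don't show that the other fusions are functional, and three lines would all reproduce the same tag defect.

I also wonder about dosage. Multicopy arrays driven by myo-3 can produce far more subunit than a required partner can escort to the membrane. The retained excess could easily hide a small junctional pool. A truly intracellular role is possible, but seems less likely for a channel family whose usual destination is the cell surface.

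I would read the three punctate fusions as capable of reaching muscle junctions, and the other two as most likely mislocalized by the tag or overexpression. Their native proteins may well be junctional. To settle it, I would try endogenous tagging with a small epitope at another position, or antibodies to the untagged proteins, then test whether mutants have reduced muscle electrical coupling and whether each fusion rescues it.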